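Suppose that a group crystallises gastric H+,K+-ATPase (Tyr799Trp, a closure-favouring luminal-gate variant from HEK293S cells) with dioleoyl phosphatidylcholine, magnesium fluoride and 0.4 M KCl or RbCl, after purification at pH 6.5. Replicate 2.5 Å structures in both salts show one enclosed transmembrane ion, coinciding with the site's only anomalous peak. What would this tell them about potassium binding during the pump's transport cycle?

I first need to know which step of the cycle has been trapped. Magnesium fluoride mimics the phosphate just released by hydrolysis, so an enclosed cation should represent the occluded E2·Pi state, after the luminal gate has shut. Rubidium is a transported substitute for potassium, and its anomalous signal identifies the density as an ion rather than water.

Could the tryptophan have changed the count? To do that, it would have to abolish a second site or shut the gate on a half-loaded pump. Tyr799 lies at the luminal gate and is not one of the ion's ligands, so the simplest effect of the substitution is to stabilise a closed state that the pump already visits. Losing a site would take a local rearrangement, and at 2.5 Å I would expect displaced helices or a vacant coordination cage to be visible. There is also a natural reason for a single ion: this pump has a lysine, Lys791, where the two-potassium sodium pump has a serine, putting a fixed positive charge beside the binding pocket. I therefore think a mutational artefact is unlikely.

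Could a second ion simply have been missed? At 0.4 M, the cation is far above the pump's roughly millimolar apparent affinity, and pH 6.5 offers much less proton competition than the stomach does. A site used in every cycle should be well filled, and even a partly occupied rubidium site would probably give another anomalous peak. The agreement between the two salts also argues against a peculiarity of rubidium.

I would conclude that the pump occludes one potassium ion at a single transmembrane site, very probably in the wild type too. Since transport is electroneutral, this supports the exchange of one H+ for one K+ per ATP, although the structures do not measure flux directly. That ratio also fits the energetics, because pumping two protons against a gradient of about six pH units would cost more than one ATP supplies.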